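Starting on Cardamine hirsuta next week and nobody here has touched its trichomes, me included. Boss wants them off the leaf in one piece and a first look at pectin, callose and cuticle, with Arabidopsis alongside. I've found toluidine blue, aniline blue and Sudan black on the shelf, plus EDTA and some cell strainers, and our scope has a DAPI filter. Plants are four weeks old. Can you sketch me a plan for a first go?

I'd use the Arabidopsis chelator method on both species and treat the first run as a pilot. Four weeks is fine, but check the Cardamine leaves first: their trichomes are unbranched and can be sparse, so pick the hairiest.

Put 1 to 2 g of leaves in 15 ml PBS with 50 mM EDTA, pH 7.5, and about 50 mg of fine glass beads if available. Stir for 30 minutes, which is gentler, or vortex four times for 30 seconds. Remove the leaves with coarse mesh, collect on a 40 to 70 µm strainer and rinse well. Check the flow-through, as unbranched cells can slip through endwise. If they stay attached or break, soak for an hour and brush them off gently.

Split each sample four ways. For pectin, use 0.05% aqueous toluidine blue and rinse, taking purple as suggestive. Give Arabidopsis five minutes if vortexed but about an hour if stirred, as dye probably enters undamaged walls slowly. Cardamine may differ, so check both at 5, 30, 60 and 120 minutes and use a time when both have levelled off. For callose, use 0.1% aniline blue in phosphate buffer at about pH 9 for 30 minutes in the dark, then view with the DAPI filter. For cuticle, use filtered 0.1% Sudan black in 70% ethanol for 20 minutes and rinse briefly in 50% ethanol. Leave the fourth unstained to check autofluorescence.

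Make the aniline blue the day before so it loses its colour, and keep agitation and EDTA times identical between species, since EDTA can extract some pectin.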